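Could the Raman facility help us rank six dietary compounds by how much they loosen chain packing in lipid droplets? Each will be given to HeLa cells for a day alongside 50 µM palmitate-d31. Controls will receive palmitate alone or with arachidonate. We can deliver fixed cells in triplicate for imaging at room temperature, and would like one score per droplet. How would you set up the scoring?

A single score means assigning each spectrum its closest match in a reference set. A fit returns a closest match even when nothing in the set resembles the specimen, so the references have to reproduce both extremes of the experiment.

Your demanding extreme is palmitate alone, which gives ordered droplets with a narrow C–D band at low wavenumber. One would naturally reach for palmitic acid-d31 mixed with oleic acid, but adjusting that ratio doesn't yield this band, probably because the acids don't blend fully. The liquid mixtures are too disordered. Against them, your baseline would seem partly loosened already, and a moderately active compound could be discarded.

We would calibrate with DPPC-d62 and unlabeled DOPC. These phospholipids are chosen for their spectral match, which you couldn't guess from droplet composition. On a scale of DOPC/DPPC-d62 ratio, palmitate-loaded droplets sit near 0, and those rich in unsaturated fat reach about 5–8.

We'll dry chloroform mixtures on calcium fluoride at every half unit from 0 to 8, measure about ten positions each, and verify that they agree and that the series reproduces both controls. Each droplet's fitted ratio will be its index of order. Small differences at the high end won't support a ranking, and we'll list droplets peaking below pure DPPC-d62 as off scale.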